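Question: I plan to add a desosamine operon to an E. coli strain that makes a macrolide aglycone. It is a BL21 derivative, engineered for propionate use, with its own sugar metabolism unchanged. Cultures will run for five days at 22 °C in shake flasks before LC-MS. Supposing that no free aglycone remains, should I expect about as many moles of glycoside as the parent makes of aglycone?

Best answer: You are connecting a new consumer to a supply that already has customers. Unless there is plenty to spare, the weaker one gets less than it needs. In assays of one viral polymerase, for instance, a poorly seated primer works until a particular nucleotide is added, probably because both need the same spot in the enzyme.

Your operon must share TDP-4-keto-6-deoxy-D-glucose with the host's surface-sugar pathways, so expect less glycoside than you hope. What competition alone would not tell you is that total polyketide output can fall, perhaps thirtyfold or more, with no aglycone accumulating. Nobody knows why, and the evidence comes from one host lineage. The chromatogram would invite you to blame the synthase.

Even with complete conversion, improving sugar supply can bring a large gain. Grow the parent alongside, in biological triplicate, calibrating both compounds separately and checking their extraction recovery. Divide the new strain's molar glycoside plus aglycone by the parent's molar aglycone. If that is far below one, knock out rmlC, wecDE and vioAB, retaining rmlA and rmlB. Titre may rise more than tenfold, so run additional tenfold and hundredfold dilutions of those extracts.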